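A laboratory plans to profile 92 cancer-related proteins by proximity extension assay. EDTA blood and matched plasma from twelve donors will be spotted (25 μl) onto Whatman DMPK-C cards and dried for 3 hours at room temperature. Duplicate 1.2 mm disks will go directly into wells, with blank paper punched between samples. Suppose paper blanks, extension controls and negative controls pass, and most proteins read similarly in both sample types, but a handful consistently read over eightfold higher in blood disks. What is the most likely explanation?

Those few proteins are most likely abundant inside blood cells and were released when the cells broke open during drying and rehydration. The higher readings reflect protein that is really present in the blood disks.

Whole blood contains red cells, leukocytes and platelets, which are largely removed when plasma is prepared. Cells occupy roughly 40–45% of blood volume, and a protein can be hundreds of times more concentrated inside them than outside, so an eightfold excess is easily reached. Proteins that circulate mainly in plasma should give broadly similar readings in both disks, as most do here.

A difference in spreading or sample volume per disk would shift the whole panel modestly, and general interference by haemoglobin would also affect the extension controls. Clean paper blanks and negative controls argue against carryover or background. A large, consistent rise confined to a handful of proteins fits a cellular source much better.

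For these proteins, dried blood mainly reports cell content, so plasma should be used if the circulating soluble level is wanted.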